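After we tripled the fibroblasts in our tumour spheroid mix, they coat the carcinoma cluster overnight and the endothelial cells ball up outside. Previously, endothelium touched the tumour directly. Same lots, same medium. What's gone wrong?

Most likely the extra fibroblasts are now numerous enough to form a continuous coat, which shuts the endothelial cells out and leaves them sticking to each other. Your cells are probably fine. If fibroblasts bind the tumour more strongly, endothelium may only have reached it because they were too few to cover it. This doesn't hold in every mix, so check it with the plate below. In order of likelihood, I'd consider these causes:

1. The fibroblasts cover the tumour surface first. Return to the old ratio or, if you need the extra stroma, aggregate carcinoma and endothelial cells for 24 hours before adding fibroblasts.
2. The higher total cell number makes a larger, tighter spheroid that squeezes endothelium out. Keep the new ratio but scale down to the old total.
3. Endothelial cells are now a smaller share of the mix. If you cut their number to make room, restore it.

To separate these, run one plate with the old mix, double and triple fibroblasts, the new ratio at the old total, and triple fibroblasts added a day late. Use about six wells each, label fibroblasts and endothelium differently, and image 24 and 72 hours after the last addition. Rescue by late addition points to the coat, while rescue by scaling down points to size. Use confocal slices or sections, since widefield can make overlying cells seem to touch.

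If the endothelium still stays outside, embed tumour spheroids in about 2.5 mg/ml fibrin with the endothelial cells and fibroblasts dispersed through the gel, where fibroblasts support vessel formation.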